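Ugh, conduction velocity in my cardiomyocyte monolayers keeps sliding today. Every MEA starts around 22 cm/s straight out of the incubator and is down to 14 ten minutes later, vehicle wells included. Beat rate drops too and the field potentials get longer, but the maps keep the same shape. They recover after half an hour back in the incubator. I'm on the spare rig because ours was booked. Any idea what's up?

My bet is that the cultures are cooling on the spare rig. Slower conduction, slower beating and longer field potentials, all reversing in the incubator, are the classic pattern. Put a fine thermocouple in a dummy MEA with your usual volume of warm medium and watch it for ten minutes, since the controller can read 37 °C while the liquid is much colder.

1. If the temperature falls, check that the heater is on, connected and set to 37 °C, and that the MEA sits flat against it. Prewarm the stage for 20 to 30 minutes, cover the dish, block drafts and adjust the setpoint until the medium holds at 36 to 37 °C.
2. If the temperature holds, suspect CO2 loss, which makes bicarbonate medium alkaline and turns phenol red pinker. Supply humidified 5% CO2 under a lid, or use a HEPES-buffered recording solution at pH 7.4 for short sessions.

Once it's fixed, let each MEA settle for at least ten minutes, and dose with prewarmed solutions only when beat rate and velocity have stayed within about 5% for five minutes. If the spare can't hold temperature, borrow a heater controller or wait for your own rig.

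The recovery suggests your cells are fine, but I'd repeat today's drug comparisons, because subtracting vehicle drift won't correct for temperature-dependent drug effects.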